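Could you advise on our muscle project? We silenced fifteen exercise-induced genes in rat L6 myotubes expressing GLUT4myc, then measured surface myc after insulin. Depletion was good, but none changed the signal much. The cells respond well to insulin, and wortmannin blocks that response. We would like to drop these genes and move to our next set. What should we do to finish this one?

Your signal comes from an added, tagged transporter, which can respond normally to inhibitors while missing knockdown effects on native GLUT4. The evidence comes from one adipocyte construct, so check yours. Deplete about ten known regulators equally in parental and GLUT4myc myotubes. Measure parental GLUT4 by plasma membrane fractionation, supported by glucose uptake, because surface antibodies can fail in L6. Normalise to non-targeting controls and regress reporter on parental responses, repeating this for endogenous surface transferrin receptor. Both slopes should approach one, and a flat GLUT4 slope alone indicts the reporter. Retest your important candidates in parental myotubes before dropping them.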